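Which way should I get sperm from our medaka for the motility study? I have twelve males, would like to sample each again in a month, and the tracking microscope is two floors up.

Strip them by gentle abdominal massage, and carry the fish upstairs first. Dissection gives more sperm but rules out resampling, and medaka sperm can activate even in isotonic saline, so samples may fade in transit.

Separate males from females the evening before and let them settle after moving. Anaesthetise one at a time in buffered tricaine, around 150 to 200 mg/L, dry the vent and stroke towards it, collecting into a microcapillary. Expect a microlitre or less. Mix into 10 to 20 µL of Hanks' and record at a fixed interval, say 30 seconds. A month is ample recovery.

If the fish can't move, carry each sample up undiluted, sealed and cool, with a consistent delay. Practise on spare males, and house the twelve so you can identify them next month.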